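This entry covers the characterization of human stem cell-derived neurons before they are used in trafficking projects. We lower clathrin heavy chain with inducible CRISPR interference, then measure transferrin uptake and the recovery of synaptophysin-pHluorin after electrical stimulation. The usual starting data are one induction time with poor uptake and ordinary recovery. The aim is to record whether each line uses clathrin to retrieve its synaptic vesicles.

It is tempting to accept poor uptake as proof of sufficient knockdown and label retrieval clathrin independent. However, retrieval can stay nearly normal with a quarter of clathrin left and collapse near an eighth, even at physiological temperature. Uptake fails much earlier.

1. Extend induction to at least 90% loss, sampling daily from about 70%, because a few percentage points can change the answer.
2. Divide background-subtracted clathrin staining by that in neighboring control cells at each time, because timing varies between cultures.
3. Measure uptake and retrieval on matching days. Normalize traces as (F − baseline)/(peak − baseline) and take initial slopes, since amplitudes can shrink and flat traces give unreliable time constants.
4. Plot both against residual protein. The thresholds above come from mouse neurons and labs disagree, so check them in each line.
5. Verify any block by wild-type rescue, acid quenching and unchanged levels of other endocytic proteins, to test specificity and surface retention.
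6. If retrieval holds, record only the depletion tolerated, since deeper loss might still stop it.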